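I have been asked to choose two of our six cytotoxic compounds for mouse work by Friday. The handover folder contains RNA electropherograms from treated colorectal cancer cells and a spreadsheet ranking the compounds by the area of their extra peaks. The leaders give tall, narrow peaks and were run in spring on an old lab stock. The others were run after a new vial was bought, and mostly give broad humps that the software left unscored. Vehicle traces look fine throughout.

My shortlist depends on whether those peaks reflect the compounds or the stock. Broad fragments are what I expect from clean cells under chemotherapy. Mycoplasma can make the pattern discrete and possibly stronger, even with normal vehicle traces. The size of that effect is uncertain, so I cannot correct for it on paper.

I will first get material from both sets of cultures tested by Mycoplasma PCR, since narrow peaks alone do not prove infection. If either is positive, I will rerun all six together in verified clean cells. Leaders whose peaks turn into humps would point to infection.

I also need to recover the signal the spreadsheet ignored. Using fixed boundaries, I will divide all abnormal area, humps included, by the 28S plus 18S area and normalize to vehicle. Samples too degraded to score will stay in the report.

Because some drugs kill with little disruption, my final choice will also rest on counts falling below starting numbers, failed regrowth and sub-G1 DNA. If that takes us past Friday, I will ask to delay the mouse work.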